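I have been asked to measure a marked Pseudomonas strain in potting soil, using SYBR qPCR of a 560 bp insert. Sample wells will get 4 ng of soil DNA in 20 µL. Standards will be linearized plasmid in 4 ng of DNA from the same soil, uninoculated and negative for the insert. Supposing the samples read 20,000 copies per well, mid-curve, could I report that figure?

I would be reading one kind of template against another, which works only if they amplify alike. With long products, standards containing almost no DNA can lag behind DNA-rich samples, for reasons still unproven, and the estimates come out too high.

That requires a gap in total DNA, though, and I have none. Even my lowest standard sits in 0.2 ng/µL of soil DNA, just as the samples do.

So I will run the assay as written, with the usual blanks and melt curves. If those and the standard curve pass, I can report about 20,000 copies per well, or 5,000 per nanogram of extracted DNA.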